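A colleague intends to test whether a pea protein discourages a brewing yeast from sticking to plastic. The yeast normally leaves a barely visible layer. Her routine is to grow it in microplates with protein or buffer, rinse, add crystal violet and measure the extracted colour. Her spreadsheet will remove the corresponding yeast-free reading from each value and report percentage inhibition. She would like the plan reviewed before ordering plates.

The spreadsheet assumes that a well without yeast shows how much background a well with yeast contains. That assumption needs checking before any calculation runs.

It fails for the bacterium Photorhabdus laumondii TT01, which also forms little biofilm, when PLL lectins are added. Sterile wells with protein retain more stain than cultures with protein, possibly through non-specific binding of dye to the plastic. The subtracted result is a negative amount of biofilm. Where the protein blank is also above the buffer blank, the protein appears inhibitory even though the cultures stain alike. Yeast and pea protein need not follow suit, but a thin layer and an added protein are reason enough to look.

I recommend this sequence.

1. On each plate, assign at least three wells apiece to yeast with protein, yeast with the same volume of buffer, sterile medium with the same protein dose, and sterile medium with buffer.

2. Give all four groups the same incubation, rinses, staining and extraction.

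3. Switch off the automatic correction and plot the absorbances as they come from the reader. Ask whether either sterile group lies clearly above its yeast counterpart.

4. If one does, abandon that correction. Do not let the spreadsheet replace negative values with zero, which could turn an unusable blank into a claim of complete inhibition.

5. Compare the unadjusted protein cultures with the unadjusted buffer cultures, giving the difference and its confidence interval. This is a serviceable way to ask whether staining changed, though not necessarily the best estimate of attached yeast.

6. Show the sterile groups in the same figure as a check on interference. If the cultures are indistinguishable, say that no staining change was detected, as so slight a layer can mask a moderate effect.

She should order the plates, and revise the spreadsheet to display all four raw groups before it permits subtraction.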